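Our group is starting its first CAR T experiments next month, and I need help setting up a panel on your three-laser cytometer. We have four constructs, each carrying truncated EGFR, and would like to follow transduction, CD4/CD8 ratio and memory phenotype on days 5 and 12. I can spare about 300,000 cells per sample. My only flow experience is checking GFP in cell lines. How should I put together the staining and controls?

I would use one seven-color panel for all four constructs on both days. Assuming our lasers are the usual violet, blue and red, this is a good starting set, though check the filters before ordering:

- Use EGFR PE for transduction, choosing a clone that recognizes the truncated form, such as AY13 or a cetuximab biosimilar.
- Use CD3 FITC, CD4 PerCP-Cy5.5 and CD8 APC-Cy7 for the subsets.
- Use CCR7 BV421 and CD45RA APC for memory.
- Use a fixable aqua dye to exclude dead cells.

Your 300,000 cells are plenty for one tube. Remove any activation beads, wash in protein-free PBS, and stain with viability dye for 15 minutes. Wash into PBS with 2% serum, stain CCR7 for 15 minutes at 37°C, then add the rest for 20 to 30 minutes at 4°C in 100 µL, protected from light. Wash twice and collect at least 30,000 live T cells. If you can't run them that day, fix in 1 to 2% formaldehyde for 15 minutes, wash and refrigerate overnight.

You will need these controls:

- Untransduced cells from the same donor, activated alongside, set the EGFR gate.
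- Single-stained beads provide antibody compensation. Use a live and heat-killed cell mixture for the viability dye, and include unstained cells.
- Fluorescence-minus-one tubes, each omitting one antibody, help place the CCR7 and CD45RA gates. Pooled spare cells will do.

Gate on cells by scatter, then singlets, live cells, CD3, EGFR and CD4 versus CD8. Within each subset, CCR7 and CD45RA double-positive cells are naive or stem-like, CCR7 alone marks central memory, double-negative cells are effector memory, and CD45RA alone marks terminal effectors. These boundaries blur after activation, especially on day 5. EGFR reports transduction and can stain well even when CAR protein is nearly absent, so confirm surface CAR once per construct with labeled antigen before matching cultures by EGFR percentage. If you cannot stain the binder, a western blot for the CD3 zeta cytoplasmic tail checks total CAR protein, though not surface display.

Book a practice session with spare PBMCs to titrate the antibodies and save settings, and freeze aliquots as a reference for both days.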